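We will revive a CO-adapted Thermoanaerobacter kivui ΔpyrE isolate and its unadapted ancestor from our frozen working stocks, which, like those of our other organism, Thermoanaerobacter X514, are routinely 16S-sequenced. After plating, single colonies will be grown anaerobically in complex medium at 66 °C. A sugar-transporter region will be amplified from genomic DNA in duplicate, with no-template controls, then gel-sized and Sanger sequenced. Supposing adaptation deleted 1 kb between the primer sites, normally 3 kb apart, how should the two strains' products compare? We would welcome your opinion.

A cell from the adapted stock thaws, repairs freezing damage, founds a colony and then divides for many generations in warm, rich medium without CO. Its gene expression changes quickly, and it may lose some readiness to grow on CO. PCR, however, reads its chromosome, so the question is whether the deletion survives this journey. Relaxing selection can favour the loss of unstable amplifications or the return of a mobile element, but a cell lacking 1 kb of sequence cannot rebuild it without a template. An independent, identical deletion sweeping through the ancestor during one outgrowth is also very unlikely.

T. kivui is naturally competent, so it could in principle acquire a template from its surroundings, including DNA from X514, and 16S sequencing would not reveal such a transfer. To change the result, though, suitable DNA would have to reach the cell, recombine at this locus, and end up in the colony's founder or in a lineage that takes over the culture. Nothing described supplies that DNA in quantity or strongly selects for its uptake, and rare recombinants would not alter the main band. Outright contamination with X514 is also unlikely after stock checks and single-colony purification, and the amplicon sequence provides a further check on identity.

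The adapted isolate should therefore give a single product of about 2 kb, and the ancestor one of about 3 kb, in both duplicates, with empty no-template controls. Both primer sites remain, and the sizes separate readily on a 1% agarose gel, provided extension is long enough for 3 kb. The sequences should match on either side of a new junction in the adapted strain, where 1 kb is missing. Because Sanger reads cover roughly 800 bases, internal primers may be needed to reach that junction.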